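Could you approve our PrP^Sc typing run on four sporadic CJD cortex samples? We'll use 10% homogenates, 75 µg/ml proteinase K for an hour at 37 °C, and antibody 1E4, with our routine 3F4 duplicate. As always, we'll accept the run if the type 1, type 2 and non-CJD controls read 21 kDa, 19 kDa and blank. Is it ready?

Whenever size decides a name, I ask whether something else in the sample could give the same value. Plant chemists can mistake gomphrenin I for the beet pigment betanin because the two weigh exactly the same.

With 1E4, the candidate would be a 19 kDa band from type 1 or protease-sensitive abnormal PrP, which can masquerade as type 2. But that requires mild digestion, around 5–10 µg/ml. Above roughly 25 µg/ml, type 1 shows its proper band and the sensitive material fades. Your 75 µg/ml is comfortably within the range for typing, and your usual acceptance rule already covers the enzyme's performance.

Go ahead as written. Once the controls pass, read the unglycosylated bands normally, reporting 21 kDa as type 1 and 19 kDa as type 2.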